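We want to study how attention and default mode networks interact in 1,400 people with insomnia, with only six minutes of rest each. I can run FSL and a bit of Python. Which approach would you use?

I'd use group ICA, dual regression and FSLNets. Six minutes gives noisy individual estimates, but 1,400 people is plenty for estimating average coupling and detecting modest associations.

1. Preprocess with motion and distortion correction, a 100 s high-pass filter and FIX, or ICA-AROMA if you lack suitable training data. Register to MNI space and exclude runs with mean framewise displacement above about 0.3 mm.

2. Run group MELODIC with MIGP at 25 to 50 components. Identify default mode, dorsal attention and salience components against the Yeo networks before looking at outcomes.

3. Run dual regression and calculate Fisher-transformed ridge partial correlations among all non-artefact components. Report full correlations too, since those include shared and indirect influences.

4. Test a few prespecified edges against insomnia severity in PALM or randomise, with 5,000 permutations and familywise correction, adjusting for age, sex, motion, site and medication. You'll need controls to claim anything differs from good sleepers.

Schaefer 200 parcels in Nilearn are a good alternative if you want ready-made labels and easy replication. PROFUMO is worth the extra effort if individual network layout is part of the question. In that case, use the stochastic version and, if your TR is under a second, try about 100 modes alongside 25, checking that the extra modes aren't empty. Coarse PROFUMO modes can merge distinct signals, which may create spurious coupling between networks. I'd skip sliding windows with scans this short.

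Use any record you have of sleepiness or eye closure, because dozing changes coupling between these very networks and could masquerade as an insomnia effect.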